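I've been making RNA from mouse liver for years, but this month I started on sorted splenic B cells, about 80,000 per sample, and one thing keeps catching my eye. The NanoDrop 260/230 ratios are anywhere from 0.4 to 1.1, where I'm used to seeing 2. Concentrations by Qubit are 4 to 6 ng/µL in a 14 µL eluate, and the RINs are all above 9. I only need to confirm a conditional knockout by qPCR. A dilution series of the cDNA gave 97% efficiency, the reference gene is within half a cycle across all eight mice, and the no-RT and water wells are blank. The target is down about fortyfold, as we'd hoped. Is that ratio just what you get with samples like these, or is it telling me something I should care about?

Yes, that's normal for samples like these, and it's no reason to doubt your knockout. Assuming you used a guanidine thiocyanate lysis buffer or TRIzol, a trace carries through and absorbs strongly near 230 nm. Your liver preps probably had a similar amount, but with so much RNA that it barely moved the ratio. At 4 to 6 ng/µL, your A260 is only about 0.1 to 0.15, so that trace dominates. NanoDrop ratios are also unreliable below roughly 20 ng/µL.

The real concern would be enzyme inhibition, and your results argue against it. The 97% efficiency shows that the PCR is behaving, while the steady reference gene, despite ratios varying almost threefold, suggests that reverse transcription is consistent too. With intact RNA and blank controls, I'd trust the fortyfold drop. The small remaining signal could easily come from a few cells that escaped deletion or other cells in the sort.

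I wouldn't clean these up, because you'd lose RNA just to improve a number. For future preps, skip the NanoDrop and rely on the Qubit and your qPCR controls. If a sequencing facility ever asks for better ratios, an extra ethanol-based wash and a thorough dry spin before elution usually help.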